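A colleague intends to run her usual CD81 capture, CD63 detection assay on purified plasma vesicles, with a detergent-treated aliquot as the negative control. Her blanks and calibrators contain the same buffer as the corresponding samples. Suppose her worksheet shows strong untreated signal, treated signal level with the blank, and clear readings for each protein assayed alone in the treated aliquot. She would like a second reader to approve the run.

A detergent control misleads when the paired signal persists or climbs, as it can with Tween-20 on plasma vesicles, and that signal is then dismissed as nonspecific. In that case, she would need to try another treatment, such as cooled sonication.

Here the detergent takes the signal down to a matched blank while leaving both proteins detectable. Those are the two things a disruption control must do, and her worksheet shows both on her own material. Approve the run and keep her existing control.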